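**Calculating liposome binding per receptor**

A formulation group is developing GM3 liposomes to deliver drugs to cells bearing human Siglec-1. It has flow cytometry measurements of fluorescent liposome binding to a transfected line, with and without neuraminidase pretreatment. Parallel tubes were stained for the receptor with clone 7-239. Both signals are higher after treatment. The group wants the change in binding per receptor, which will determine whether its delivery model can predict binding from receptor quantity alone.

Obtain a denominator with clone 7D2 before calculating anything. Staining with 7-239 depends on how accessible Siglec-1 is as well as how much is present. Sialic acids on the same cell occupy the receptor and hinder both the liposomes and this antibody, even though it binds half-maximally at about 3 nM. Neuraminidase therefore raises both signals, and dividing one by the other cancels part of the effect that the model needs to capture.

Clone 7D2 changes only slightly with desialylation. This cannot be predicted from its description, since both clones recognize the terminal domain and block ligand binding.

1. Divide one culture between buffer alone and 0.4 U/ml Clostridium perfringens neuraminidase. Incubate for one hour at 37 °C and confirm a loss of MAL-II lectin staining.
2. Titrate the antibodies on both preparations. A plateau on untreated cells is no proof that all receptors are labeled.
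3. Measure 7D2, 7-239 and liposomes in separate tubes, because probes can inhibit or enhance one another's binding.
4. Include liposome tubes in which Siglec-1 is blocked, to establish that binding depends on the receptor.
5. For every probe, calculate R = (treated median − background) / (buffer median − background).
6. Calculate R(7-239) / R(7D2). This uncalibrated index indicates unmasking when it reproducibly exceeds one and R(7D2) is close to one. If both antibodies rise substantially, establish abundance by surface biotinylation and immunoblotting before continuing.
7. Estimate the fold change in binding per receptor as R(liposomes) / R(7D2).

If the last value is consistently above one, receptor quantity alone does not predict binding, and the model must allow for accessibility.

Treat the estimate as approximate. The antibodies' behavior is documented in one overexpressing mouse line, where stable abundance was inferred from other probes. Repeat the paired measurements in the intended target cells, which may have little masking and show no shift.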